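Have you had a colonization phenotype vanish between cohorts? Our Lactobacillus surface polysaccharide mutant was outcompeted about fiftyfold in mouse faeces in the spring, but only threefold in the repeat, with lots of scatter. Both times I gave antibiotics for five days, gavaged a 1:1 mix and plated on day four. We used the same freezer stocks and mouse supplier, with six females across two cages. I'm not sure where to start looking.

I'd look first at how much microbiota survived the antibiotics. Shipments differ, intake of medicated water varies, and with two cages, one rebounding community can swing the result.

Plot competitive index and total counts by cage. A cage split points towards microbiota, which 16S qPCR and sequencing of saved pellets could check. Next, normalize to each plated inoculum and compare culture growth phase and antibiotic washout. Check that native lactobacilli can't grow on your selective plates and that the mutant doesn't clump.

For the repeat, mix bedding beforehand, use at least four cages of two, fix the washout at 24 to 48 hours and confirm depletion before gavage. Sample on days one, two, four and seven, freezing spare pellets. The mutant lost both times, so the defect may well be real but context dependent.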